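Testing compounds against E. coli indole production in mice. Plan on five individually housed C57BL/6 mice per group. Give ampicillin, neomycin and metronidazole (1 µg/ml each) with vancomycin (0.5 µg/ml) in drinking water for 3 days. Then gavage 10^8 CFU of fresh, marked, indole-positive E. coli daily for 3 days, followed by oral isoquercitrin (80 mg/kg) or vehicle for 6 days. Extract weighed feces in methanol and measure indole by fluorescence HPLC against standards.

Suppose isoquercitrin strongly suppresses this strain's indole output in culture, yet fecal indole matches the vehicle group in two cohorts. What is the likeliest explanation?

Fecal indole reflects all the tryptophanase-positive bacteria in the gut, including many resident anaerobes. It reports on the introduced strain only if antibiotics first clear those residents and let that strain establish.

Could this pretreatment do so? Depletion cocktails normally contain about 1 mg/ml of each drug and 0.5 mg/ml vancomycin, a thousand times the stated concentrations. A mouse drinking roughly 4 ml daily would receive only about 4 µg of each main drug, far too little to clear the gut, especially in three days.

The likeliest explanation is therefore that the resident community survived, largely excluded the marked E. coli, and supplied most of the indole in both groups. Suppressing a minor contributor would barely change the total, and a second cohort would reproduce the same failure. The result does not establish that isoquercitrin is inactive in vivo.

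Repeat with mg/ml dosing for one to two weeks, confirm that bacterial load and fecal indole have fallen, and allow a brief washout. Then verify colonization by selective plating and include an uncolonized group.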